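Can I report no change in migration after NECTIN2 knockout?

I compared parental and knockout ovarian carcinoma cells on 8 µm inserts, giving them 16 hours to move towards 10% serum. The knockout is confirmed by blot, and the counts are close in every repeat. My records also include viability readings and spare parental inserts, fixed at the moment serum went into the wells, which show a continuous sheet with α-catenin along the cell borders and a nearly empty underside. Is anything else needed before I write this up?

A hasty negative from this assay can wrongly dismiss a protein that holds cells back through their junctions. That happens when controls meet the gradient freshly trypsinised or too far apart to touch. With no contacts to restrain them, they may cross as readily as the knockout. The remedy in that case is to plate densely and starve the cells on the membrane before offering serum.

Your spare inserts answer that concern. The parental cells were already joined, with α-catenin at their borders, when the gradient began. The clear underside also shows that few of them had slipped through beforehand. You have no reason to repeat the work with a different seeding schedule.

Go ahead with the ordinary analysis. For each independent repeat, divide the knockout count by its parental count, then report those ratios with a confidence interval so readers can see how large an effect remains possible. Include the staining image, and state that NECTIN2 loss caused no detectable change in migration towards serum in this line under these conditions.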